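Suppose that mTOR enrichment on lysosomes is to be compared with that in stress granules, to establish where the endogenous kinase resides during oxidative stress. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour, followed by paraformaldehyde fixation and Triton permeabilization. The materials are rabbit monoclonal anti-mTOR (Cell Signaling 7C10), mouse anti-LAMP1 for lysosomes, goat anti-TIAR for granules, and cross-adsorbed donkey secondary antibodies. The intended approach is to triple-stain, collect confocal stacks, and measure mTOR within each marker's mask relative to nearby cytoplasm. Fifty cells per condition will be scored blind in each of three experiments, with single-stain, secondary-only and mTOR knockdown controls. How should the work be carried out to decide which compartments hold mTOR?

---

Serum starvation lowers mTORC1 activity, but recruitment to lysosomes depends mainly on amino acids acting through the Rag GTPases. Removing serum leaves those in the medium, so I still expect a detectable lysosomal pool. Channel confusion also seems unlikely, given three primary hosts, cross-adsorbed donkey secondaries and single-stain controls, while knockdown will expose nonspecific binding.

Spatial overlap matters more. Confocal resolution is roughly 250 nanometers laterally and 700 axially, and lysosomes can sit directly against stress granules. A bright lysosome could therefore contribute signal to a TIAR mask. That signal would be real mTOR and would disappear on knockdown, so it would pass the controls while being assigned to the wrong compartment. Fortunately, the triple stain shows where this could occur.

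Then I consider what an unstained granule would mean. A monoclonal antibody reads one epitope, and 7C10 detects lysosomal mTOR well. Inside a dense, crosslinked assembly of protein and RNA, however, that epitope could be covered by different partners or be difficult to reach. TIAR staining would not settle this, since it involves another epitope on an abundant granule protein. Knockdown cannot settle it either, because it tests whether visible signal is mTOR and says nothing about mTOR that was never labeled. Unequal access would bias every cell in the same direction, regardless of blinding or sample size. Bright lysosomes and blank granules could thus reflect either location or detectability.

I would carry out the staining and blind scoring, treating the three experiments as the replicates, with two additions. Exclude granule voxels within an optical blur width of LAMP1 signal, and repeat the comparison with functional, endogenously tagged fluorescent mTOR, which needs no antibody access. I am fairly confident lysosomes will show enrichment, but cannot predict whether masking will occur, so I would describe granules as lacking mTOR enrichment only if both methods agree.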